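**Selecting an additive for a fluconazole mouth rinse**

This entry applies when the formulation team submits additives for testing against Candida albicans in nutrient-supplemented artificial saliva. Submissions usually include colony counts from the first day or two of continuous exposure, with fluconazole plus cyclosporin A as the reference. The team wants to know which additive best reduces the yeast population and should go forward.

These counts arise by withdrawing samples from treated cultures and letting surviving cells form colonies. Each records who was alive at that moment, without showing whether those survivors will later multiply.

1. Set up replicates near 10⁵ CFU/ml, with untreated and single-agent controls. This density leaves room to measure four logs of killing.
2. Sample at the start and daily through 72 h, even after an empty plate. This step matters most, because combinations that kill well early, including the cyclosporin reference, can regrow by day three.
3. Wash the cells, then plate 100 µl undiluted and serial dilutions on drug-free agar. Washing limits carryover, and the range covers both scarce survivors and recovered cultures.
4. Rank additives by subtracting the 72 h log₁₀ count from the initial log₁₀ count. Early slopes relative to cyclosporin would credit temporary killing.
5. Record results below 10 CFU/ml as ties, because these plates cannot distinguish them or prove sterility.
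6. Compare each final count with that culture's lowest count, allowing for replicate scatter. The limited evidence for regrowth comes from rich broth, so this checks whether it also occurs in artificial saliva.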